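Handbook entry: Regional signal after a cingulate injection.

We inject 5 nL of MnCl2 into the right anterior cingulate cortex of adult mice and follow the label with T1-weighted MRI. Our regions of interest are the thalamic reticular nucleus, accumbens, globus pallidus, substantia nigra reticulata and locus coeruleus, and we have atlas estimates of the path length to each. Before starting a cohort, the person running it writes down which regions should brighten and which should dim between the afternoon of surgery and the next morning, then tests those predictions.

Mn(II) crosses a mouse brain in hours, and a nanoliter deposit is nearly gone within a day. Changes between 6 and 24 h therefore reflect supply minus clearance, and ranking regions by distance can give the wrong direction.

1. Divide each path length by about 5 mm/h, the speed in optic nerve. Even 8 mm takes under two hours. If arrival falls well before your scan, set distance aside.
2. Provisionally predict that direct targets will enhance early and fade as the source empties. This includes the reticular nucleus and the distant locus coeruleus. Sparse input need not delay the peak.
3. Predict gains downstream of a heavily loaded relay, which may keep supplying label. The globus pallidus and nigra, fed by the striatum, should rise. An indirect route alone is insufficient. Expect the ipsilateral accumbens to rise too, despite its direct input.
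4. State whether each prediction concerns intensity or extent, meaning significant voxels divided by all voxels in the structure. Intensity can fall while extent holds steady.
5. Scan before injection and at 30 min, 6 h and 24 h, because a lone 24 h scan understates early targets.
6. Locate the dark injection core at 30 min, since sites a millimeter apart can label different targets. Confirm that the source later fades.
7. Align and intensity-normalize the images, then place bilateral regions about 0.3 mm wide. Calculate percent enhancement as 100 × (S(t)/S(30 min) − 1), where S is mean intensity. This reference discounts early diffusion.
8. Compare 6 h with 24 h in a mixed model with animal as a random effect, since each mouse is measured repeatedly.
9. Inspect fluid and tissue beside the locus coeruleus, because ventricular spillover can mimic transport.

These expectations rest on limited evidence from male mice. Two delayed scans cannot locate a peak, and timing cannot count synapses. Run a pilot series for larger doses, sustained delivery, larger brains or impaired transport.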